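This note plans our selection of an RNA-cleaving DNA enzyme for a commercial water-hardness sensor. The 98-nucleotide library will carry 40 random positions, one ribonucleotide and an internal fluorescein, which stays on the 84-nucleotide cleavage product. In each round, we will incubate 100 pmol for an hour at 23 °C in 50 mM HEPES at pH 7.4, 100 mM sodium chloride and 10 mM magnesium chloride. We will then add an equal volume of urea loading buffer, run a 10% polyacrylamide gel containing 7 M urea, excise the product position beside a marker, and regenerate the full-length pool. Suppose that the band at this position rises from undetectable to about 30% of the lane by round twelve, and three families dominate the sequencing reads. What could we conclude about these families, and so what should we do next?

The tempting conclusion is that three magnesium-dependent DNA enzymes have emerged. However, the selection rewards anything that reaches the product position and can be amplified, so other routes to that position need weighing.

Background RNA hydrolysis is too slow under these conditions to give 30% in an hour, and nuclease contamination would not readily explain progressive enrichment of particular families. Deletion mutants could run there, but would be evident from the read lengths.

The gel itself is harder to clear. Urea at 7 M does not unfold every DNA structure, and very stable folds, especially G-quadruplexes, can survive it. The incubation supplies sodium and magnesium to support folding, and no heating step is stated. A compact, intact 98-mer could therefore run beside an 84-nucleotide marker. It would carry fluorescein just as the product does, amplify, and be enriched every round. Guanine-rich families would heighten this suspicion, although sequence alone could not settle it.

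Even real cleavage would not establish magnesium dependence, since 100 mM sodium is present and no counter-selection is described.

The families can thus be said only to be enriched for recovery at that position. Catalysis is the likelier explanation, but folding is a credible risk that these observations cannot exclude.

The next step is to test one representative of each family individually before any sensor development, with two controls. The first is an otherwise identical molecule with the ribonucleotide replaced by its deoxy counterpart. The second is the original molecule incubated without magnesium. A useful enzyme should give a band that grows with time and is absent from both controls. A band persisting in the all-DNA version would point to anomalous migration rather than RNA cleavage, while one persisting only in the magnesium-free control would suggest chemistry unsuited to measuring hardness. Only families passing both should advance.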